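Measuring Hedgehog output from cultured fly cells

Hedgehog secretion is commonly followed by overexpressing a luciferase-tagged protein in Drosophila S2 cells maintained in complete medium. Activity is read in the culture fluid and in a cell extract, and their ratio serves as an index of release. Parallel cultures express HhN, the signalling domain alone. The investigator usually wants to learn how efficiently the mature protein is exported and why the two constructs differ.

A cell extract reports light from uncleaved precursor as well as mature Hedgehog. Converting one into the other consumes cholesterol, which insect cells must import, and even complete medium may provide too little. Precursor then lingers in the endoplasmic reticulum, depressing the release index in a way easily mistaken for membrane anchoring.

Cultures should therefore be supplemented both before and during expression. A workable schedule is five days in 1× water-dispersible cholesterol, followed by induction in fresh supplemented medium. Treat all constructs alike. Where supply was limiting, full-length Hedgehog is cleaved and secreted more efficiently, whereas HhN secretion does not increase.

Because sera and expression levels vary, test 0, 0.5×, 1× and 2×, ideally with a carrier control. Determine f = processed/(processed + precursor) by blotting extracts for the signalling domain, and use the smallest well-tolerated dose that brings f to a plateau. Report both with the index. Dividing the index by f approximately removes the precursor contribution, provided both forms are equally bright and only mature protein exits. Trafficking differences still prevent reading the comparison with HhN as anchor strength.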